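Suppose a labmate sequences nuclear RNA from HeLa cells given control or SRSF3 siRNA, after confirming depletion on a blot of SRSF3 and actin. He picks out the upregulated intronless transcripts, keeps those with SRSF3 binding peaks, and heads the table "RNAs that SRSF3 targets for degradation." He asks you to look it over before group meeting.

The heading goes beyond his evidence. HeLa cells depleted of SRSF3 also lose some of their NEXT complex, a nuclear exosome adaptor, so transcripts might accumulate from weakened decay whether or not they carry peaks. He should reprobe his lysates for its subunits, RBM7, ZCCHC8 and MTR4, since read counts would miss the fall in MTR4 protein. If they are reduced, he should present direct and indirect effects as unresolved, pending an experiment that spares NEXT. For the meeting, retitle the table "SRSF3-bound RNAs that increase after knockdown."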